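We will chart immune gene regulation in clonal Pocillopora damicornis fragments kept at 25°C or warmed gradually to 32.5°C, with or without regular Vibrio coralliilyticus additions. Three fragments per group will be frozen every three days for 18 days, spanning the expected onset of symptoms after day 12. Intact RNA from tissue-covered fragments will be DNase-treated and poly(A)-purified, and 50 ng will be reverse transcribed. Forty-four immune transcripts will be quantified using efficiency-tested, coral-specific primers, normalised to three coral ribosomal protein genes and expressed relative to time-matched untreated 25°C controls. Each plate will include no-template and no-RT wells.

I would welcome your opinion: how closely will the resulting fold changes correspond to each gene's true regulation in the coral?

Let's write the measurement as immune transcript over coral reference transcripts, and ask what could move it falsely. A collapsing coral might lose RNA indiscriminately, making everything look repressed. However, we sample tissue-covered fragments with intact RNA, and a general loss or poor reverse transcription affects numerator and denominator together. Bleaching will also change the algal share of our 50 ng, but coral-specific targets divided by coral references cancel that shift.

What would not cancel is regulation of the references themselves, since ribosomal protein genes can respond to stress together. To fake a fourfold change, their average would have to move by about two cycles, carrying otherwise unchanged targets with it. Modest drift is more plausible in intact tissue, chiefly at the last time points, and would matter mainly for changes below roughly twofold. A large shift would show as a common offset across the panel, and our samples before day 12 precede overt disease.

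We should therefore expect the fold changes to track each gene's true transcript regulation well in direction and approximate size, with small late changes least certain. They describe whole-fragment responses relative to 25°C controls, and comparing warmed groups with and without Vibrio gives the added bacterial effect.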